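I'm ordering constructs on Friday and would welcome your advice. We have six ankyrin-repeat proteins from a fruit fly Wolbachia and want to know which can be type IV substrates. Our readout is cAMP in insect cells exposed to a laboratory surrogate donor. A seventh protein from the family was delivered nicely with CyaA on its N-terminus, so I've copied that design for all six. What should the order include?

Order twelve fusions, placing CyaA at each end of each protein in one promoter and backbone. Shared repeats don't predict the workable end, and some substrates need C-terminal CyaA despite the usual C-terminal signal. Verify expression, then compare secretion-competent and mutant donors alongside untreated cells, CyaA alone and your seventh protein. Accept either orientation that reproducibly beats background and drops in the mutant. A lone negative orientation is inconclusive, however strong its band. Reserve "translocation not detected" for proteins with both fusions expressed and negative while controls work.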